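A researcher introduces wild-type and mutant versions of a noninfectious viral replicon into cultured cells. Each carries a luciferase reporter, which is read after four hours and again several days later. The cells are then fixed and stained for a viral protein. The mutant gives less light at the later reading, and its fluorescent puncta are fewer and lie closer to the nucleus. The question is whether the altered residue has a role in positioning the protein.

Consider how the image arises. Replicon RNA makes proteins, which remodel membranes and copy the RNA, yielding more protein. A mutation can thus change the picture by affecting positioning or by slowing this cycle. Comparison with wild type mixes the two effects.

A plasmid removes the cycle, but also changes the conditions under which the pattern forms. Some hepatitis C NS5A mutants cluster from plasmids and look normal in replicons. We therefore need to keep replication running while holding its level equal, and the steps follow from that.

1. Controls must share the impairment without sharing its mechanism. Choose preferably two equally weak mutants in a functionally separate region.

2. Early luciferase reflects delivered RNA, so calculate replication as R = [L(t)/L(4 h)] for the mutant divided by [L(t)/L(4 h)] for wild type, where L is luciferase and t is the imaging time. Require similar R and viral protein levels in test and control mutants.

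3. Staining varies between sessions, so image them together at about 72 to 96 hours, with wild type and a polymerase-dead background control. Add a phosphomimetic for phosphorylation sites, and costain other replication components to see whether they move.

4. Lower replication can reduce puncta without moving them. Count them separately from measuring their shortest distances to the nuclear outline. Use random positive cells, summarize per cell and compare independent experiments.

5. Cells with weak replicons can grow faster. Check confluence by seeding separately electroporated, distinguishably tagged populations on one coverslip, using tags that leave replication unchanged.

6. If the controls resemble wild type and the mutant differs, low replication alone is insufficient. If they share the change, specificity is unproven. Neither outcome shows that mislocalization causes the defect.

Plasmids remain a complement, and are necessary for mutants that cannot replicate. Otherwise, check either plasmid outcome in replicating cells. Because laboratories' findings are mixed, test how reproducibly the controls behave in your own system.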